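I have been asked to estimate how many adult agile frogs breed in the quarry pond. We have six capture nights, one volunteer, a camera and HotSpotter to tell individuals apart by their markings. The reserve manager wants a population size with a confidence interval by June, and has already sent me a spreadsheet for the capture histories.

My estimate will hinge on recognising recaptures. In the simplest case, abundance is the first catch times the second, divided by the animals common to both. If I miss a fifth of those, I inflate it by a quarter.

I could just dab each frog dry and snap it sitting, but folded legs hide pattern, and even shaded skin casts little shadows that HotSpotter treats as markings. Water suppresses those and the gloss. Loose frogs would kick into different poses, so I need my volunteer's hands too.

After a rinse, she will hold each frog by the ankles, back up, briefly under shallow, clean water in a plain tub. She will ease the legs back, untwisted and a little bent, leaving the bars uncovered. I will shoot squarely through calm water, under an umbrella, without flash.

On nights alone, I will photograph them swimming and review ten candidates or more. This approach is unproven outdoors, so I must see where independently verified recaptures rank before I fit any model.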